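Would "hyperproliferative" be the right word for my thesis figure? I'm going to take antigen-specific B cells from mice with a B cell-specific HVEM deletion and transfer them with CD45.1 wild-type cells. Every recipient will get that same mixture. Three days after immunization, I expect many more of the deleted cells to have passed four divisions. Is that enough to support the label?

Every wild-type cell in your comparison will be competing with HVEM-deficient cells. Such neighbors can divide less, which could generate most of your gap. They can also carry an affinity-improving mutation more often later, so they aren't a fixed standard.

Add as many recipients again, treated identically and in parallel, with wild-type littermate cells plus the same CD45.1 preparation. Compare deleted cells with littermate cells, then CD45.1 cells across the two groups, and show both differences with confidence intervals. Until then, write "divided more than competing wild-type cells."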